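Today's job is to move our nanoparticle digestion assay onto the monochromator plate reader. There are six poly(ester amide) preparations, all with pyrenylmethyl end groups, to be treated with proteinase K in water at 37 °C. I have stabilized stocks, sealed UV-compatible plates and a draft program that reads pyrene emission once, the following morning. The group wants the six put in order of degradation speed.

I need kinetic reads. These labels start water-like, near 0.61, and hydrolysis lifts the ratio to roughly 0.68 before it sometimes slips back, so one morning value could mean early or late degradation. I'll excite at 339 nm, track I(387)/I(376) minus each well's intact baseline against enzyme-free wells, and order the preparations by time to peak, without calling that completion. Plates are unvalidated for this, so I'll first check direction and range against cuvettes, using intact particles and ones hydrolysed in 2 mM NaOH for 24 hours at 37 °C.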